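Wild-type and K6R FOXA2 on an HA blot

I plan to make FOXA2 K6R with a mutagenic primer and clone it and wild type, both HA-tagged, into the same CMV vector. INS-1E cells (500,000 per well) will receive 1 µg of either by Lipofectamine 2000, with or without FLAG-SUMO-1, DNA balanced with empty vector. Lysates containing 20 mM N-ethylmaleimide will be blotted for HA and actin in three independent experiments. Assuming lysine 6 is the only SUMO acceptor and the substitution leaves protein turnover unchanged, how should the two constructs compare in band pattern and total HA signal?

The two constructs should give about the same total HA signal relative to actin, but only wild type should show a SUMO-shifted band.

Both will produce a main band at roughly 50 kDa. With FLAG-SUMO-1, wild type should also show a weaker band roughly 15 to 20 kDa higher. Without added SUMO-1, that band will be faint or undetectable because it depends on endogenous SUMO. K6R should lack it under both conditions.

Arginine keeps the positive charge of lysine but cannot form the isopeptide bond with SUMO, so the mutation removes the only attachment site without noticeably changing the mobility of unmodified FOXA2. N-ethylmaleimide inhibits the SUMO proteases, preserving the wild-type conjugate during lysis.

Total abundance depends on synthesis and degradation. The constructs share a promoter, tag and DNA dose, and turnover is assumed to be equal. Differences in transfection could make one lane stronger, and actin would not correct for that, but nearly identical plasmids should transfect similarly. Across three experiments, this should appear as modest scatter with no consistent direction.

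SUMO attachment simply moves some wild-type protein into the upper band, so add the two bands together when comparing totals. The wild-type main band may be slightly weaker than that of K6R, although the modified fraction is usually small enough that they will look alike.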